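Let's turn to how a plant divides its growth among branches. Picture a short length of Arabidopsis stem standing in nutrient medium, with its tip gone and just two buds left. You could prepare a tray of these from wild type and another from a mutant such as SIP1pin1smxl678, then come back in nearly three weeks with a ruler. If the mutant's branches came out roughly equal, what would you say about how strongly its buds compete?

There are two roads to equal branches. The buds can grow side by side, or one can go first, stop, and be caught. SIP1pin1smxl678 explants often take the second road. Our usual score, the longer branch over the sum of the two, then sinks toward one half, even though one bud had clearly dominated.

So bring your ruler every day. Put the top bud's length on one axis and the bottom bud's on the other, and join each explant's dots. Growing together traces the diagonal. Dominance runs along an axis. Taking turns runs along an axis and then turns a corner toward the diagonal.

Yes, at the back? "Do we actually know why the second one waits?"

Not for certain. Inhibition by the leader is the likely reason, but this line starts very slowly, and independent buds with scattered starts and short growth spurts could look the same. To probe that, I'd first try removing some leaders early, leaving their leaves, and see whether the other bud starts sooner than on intact stems. Either way, when you see those corners, present the trajectories with the score, and don't conclude that a low number means weak competition.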